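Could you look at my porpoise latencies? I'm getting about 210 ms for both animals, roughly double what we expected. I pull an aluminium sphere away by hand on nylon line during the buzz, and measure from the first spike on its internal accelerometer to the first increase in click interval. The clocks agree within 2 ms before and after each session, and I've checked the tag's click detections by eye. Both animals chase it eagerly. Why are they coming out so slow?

My best bet is that you're starting the timer too early. The first spike is probably the line coming taut and rotating the sphere, which barely changes the echo and so gives the porpoise little to respond to.

Make echograms for about ten trials, and mark the spike, the click interval change and the apex of the V where the sphere's range stops falling and starts rising.

- If the apex comes roughly 100 ms after the spike, with little change in echo strength or slope between them, that's your excess. Measure from the apex in trials with a sharp V, and use the accelerometer for pull strength. The sphere is already moving by the apex, so if turns are rounded or responses come at or before it, also report latency from the first slope change.
- If the spike and apex coincide, your response marker may be late. A porpoise can keep buzzing at the same rate until the growing range requires longer intervals, so slow pulls should give longer latencies. Look for the first departure from the pre-pull trend in either direction, and for an earlier jerk if the tag records acceleration.

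Both can be fixed by rescoring your existing trials. Next time, use a short, taut Dyneema line and a spring or elastic release for a sharp, repeatable start, keeping it quiet so it doesn't cue them. If brisk pulls still give 210 ms from the apex, I'd believe it for this task, and check how onset was defined for the value you expected.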